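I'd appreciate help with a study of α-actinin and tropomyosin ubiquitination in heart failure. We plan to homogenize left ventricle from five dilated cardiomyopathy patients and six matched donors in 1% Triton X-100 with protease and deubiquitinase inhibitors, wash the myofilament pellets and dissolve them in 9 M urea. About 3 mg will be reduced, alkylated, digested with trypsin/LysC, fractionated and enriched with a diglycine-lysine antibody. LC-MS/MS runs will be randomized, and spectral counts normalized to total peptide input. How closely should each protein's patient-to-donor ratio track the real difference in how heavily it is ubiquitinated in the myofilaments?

Diglycine counts normalized to peptide input measure the modified peptides from a protein per unit of myofilament extract. That depends both on the fraction of the protein that is modified and on how much of the protein the extract contains, so it is worth asking whether patients might simply contribute more or less α-actinin and tropomyosin.

To mimic a twofold change in ubiquitination, either protein's share of the extract would have to double or halve. That is implausible here. Both are structural components whose proportions are set by sarcomere architecture, with one tropomyosin dimer per seven actins and α-actinin cross-linking the thin filaments at the Z-disc. Failing hearts can lose myofibrils, but isolating myofilaments and normalizing to peptide input largely cancels that loss. Fibrosis adds some extra protein, although much of the cross-linked collagen stays insoluble in urea. As a rough estimate, the remaining shifts in composition might be 10–20%, which would make a true twofold difference read as about 1.6 to 2.4.

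That is comparable to, or smaller than, the ordinary uncertainty of spectral counting with five and six hearts. For example, 25 spectra in a group carry about 20% counting error before any variation between people is added. Meanwhile, the deubiquitinase inhibitors preserve the modification, both groups share the digestion and enrichment, and randomization keeps instrument drift from favouring either one.

Each ratio should therefore track the real difference in direction and approximate size, without an important distortion from parent protein abundance. Report it with a confidence interval based on individual hearts. With adequate counts, a consistent change of roughly twofold or more can be read as altered ubiquitination of that protein in the myofilament fraction, while differences of 20–30% will probably be too small to resolve.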